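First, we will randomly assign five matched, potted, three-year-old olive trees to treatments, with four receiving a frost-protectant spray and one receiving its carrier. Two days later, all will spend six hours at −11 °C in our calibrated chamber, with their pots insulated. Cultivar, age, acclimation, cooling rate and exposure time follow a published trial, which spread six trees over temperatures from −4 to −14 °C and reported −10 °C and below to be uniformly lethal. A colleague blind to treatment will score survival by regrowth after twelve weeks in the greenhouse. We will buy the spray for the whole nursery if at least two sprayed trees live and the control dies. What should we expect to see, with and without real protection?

How firmly is −11 °C known to be lethal? Six trees spread from −4 to −14 °C suggests only about three at −10 °C or below, and perhaps one near the chosen temperature. Even three deaths out of three are statistically compatible with survival as high as about 60 percent. Matching the conditions and calibrating the chamber remove my worry about delivering a different frost, but cannot make that baseline more certain.

Would an unprotected olive plausibly regrow? This temperature is around the range where olive wood suffers serious injury, but olives resprout readily from the base. Insulated, moist soil cools slowly and releases heat as it freezes, so the roots and buried crown may stay far warmer than the air for six hours. A tree could lose its entire canopy and still count as alive at twelve weeks. Blind scoring would not change that.

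What does the buying rule do if the spray is useless? If every tree has a 30 percent chance of surviving, at least two of four live 35 percent of the time, and the control dies 70 percent of the time, giving a purchase about one time in four. At 50 percent survival, it is one in three. At 90 percent, it is one in ten, because the control usually lives.

And with real protection? Raising survival from 30 to 80 percent gives a purchase about two times in three. If untreated trees resprout 80 percent of the time, however, even a perfect spray passes only one time in five. The decision largely rides on one tree.

I therefore expect damaged trees with some regrowth, quite possibly including the control, whether or not the spray works. I am unsure of the survival rate, but confident that this rule risks misleading you either way. Before buying, use equal groups of roughly ten trees, and score regrowth from the canopy separately from basal suckers.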